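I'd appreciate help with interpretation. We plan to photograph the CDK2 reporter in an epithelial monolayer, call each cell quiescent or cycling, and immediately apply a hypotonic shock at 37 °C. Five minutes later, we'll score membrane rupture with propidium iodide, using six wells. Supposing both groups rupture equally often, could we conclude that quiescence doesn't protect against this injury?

A null result invites the question of whether one total blends parts that respond differently, since an unresponsive part can drown out a responsive one. Dissolving all the biofilm stain in a well, for example, lets a heavy surface ring conceal growth on the bottom.

For that to happen through cell-cycle switching, cycling cells must enter quiescence before their fate is scored. Over a two-day stress many do, and their better survival narrows the apparent gap. But that transition takes hours, and your experiment ends in five minutes. Your cycling group has no time to acquire a quiescent fraction.

So go ahead with the two groups from your photograph. Calculate the difference in rupture within each well, and report it with a confidence interval. If that interval is tight around zero, you can conclude that quiescence offers little or no protection against immediate osmotic rupture.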